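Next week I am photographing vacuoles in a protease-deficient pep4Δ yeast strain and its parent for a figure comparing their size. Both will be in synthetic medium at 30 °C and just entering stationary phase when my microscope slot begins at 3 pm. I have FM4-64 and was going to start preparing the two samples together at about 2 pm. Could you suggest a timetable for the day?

Stain the parent at about noon for a 3 hour chase, and set the mutant's start from a practice run this week. Starting at 2 pm would suit log-phase cells, which need only 30 minutes, but dye delivery slows markedly as growth ends. It is slower yet in pep4Δ, where even 3 hours often leaves surface staining and spots that resemble tiny vacuoles.

For the practice run, apply 2 µM FM4-64 for 5 minutes, wash, and incubate at 30 °C, keeping to the culture's own cleared medium throughout. Look after 3, 4 and 5 hours. Count cells with proper rings and cells with dye elsewhere, and pick the earliest time when rings dependably coincide with vacuoles in transmitted light.

If that is 4 hours, stain the mutant and a spare parent control at 11 am, so everything is equally old at 3 pm. These are working estimates from little evidence, and the mutant may never label cleanly. In that event, measure both strains by transmitted light and give the proportion incompletely stained in your legend.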